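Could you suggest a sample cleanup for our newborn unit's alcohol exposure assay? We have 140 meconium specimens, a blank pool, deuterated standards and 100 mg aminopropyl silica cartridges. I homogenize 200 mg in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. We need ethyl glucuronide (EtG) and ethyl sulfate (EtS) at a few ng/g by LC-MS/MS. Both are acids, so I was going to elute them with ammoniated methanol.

Put your ammonia in acetonitrile instead. In methanol it recovers standards well but also releases meconium interferences. In acetonitrile it releases EtS while EtG and the interferences stay bound.

Make the solutions fresh and use 1 mL of each.

1. Condition with methanol, then 1% aqueous formic acid. Load the extract containing your deuterated standards, wash with methanol and dry under vacuum for 3 minutes.
2. Collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile.
3. Send 1% formic acid in methanol to waste, followed by methanol, and dry again. This removes interferences while sparing EtG, but is only established after the ammonia step.
4. Collect EtG in another vial with 3% formic acid in methanol.
5. Evaporate separately under nitrogen at 50 °C, since mixing wet fractions creates signal-suppressing ammonium formate. Combine the residues in 100 µL of 0.1% aqueous formic acid.

Support for this comes from one sorbent brand, so first assay every fraction from your spiked pool. If the acid wash contains EtG, weaken it. Calibrate in blank meconium.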